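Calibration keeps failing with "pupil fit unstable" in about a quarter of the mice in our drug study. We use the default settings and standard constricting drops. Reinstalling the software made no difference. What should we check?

Check pupil size in the failed videos first. My best bet is that the pupil is too large and clipped by the lids, especially if your drug is antimuscarinic and opposes the drops. Have someone unblinded check whether failures cluster by treatment. If so, calibrate before dosing and confirm that tracking holds afterwards. If it doesn't and the drug is antimuscarinic, try pilocarpine plus brimonidine 0.2%/timolol 0.5% in every group, to weaken the dilator too. Pilot it for tracking and sedation, as it may not suit your drug. Failing that, you may need magnetic tracking.

If large pupils occur across groups, use fresh drops and wait a consistent 15 minutes or so. If they are pinpoint, reduce the concentration or the minimum size setting.

When size looks fine, look for drooping lids, whiskers or pooled fluid. Wick away the excess, refocus, and adjust the infrared angle and threshold. Avoid simply excluding these mice, as that could bias your comparison.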